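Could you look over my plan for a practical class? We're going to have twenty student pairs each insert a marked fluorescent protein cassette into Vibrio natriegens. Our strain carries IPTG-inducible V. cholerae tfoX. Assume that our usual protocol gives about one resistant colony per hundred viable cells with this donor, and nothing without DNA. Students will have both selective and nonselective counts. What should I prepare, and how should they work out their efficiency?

Prepare the strain and protocol you already have. Extra help with competence, such as expressing qstR together with tfoX, is worth exploring when a Vibrio gives only sparse transformants after induction. At one transformant per hundred cells, yours is a strong transformer, and tfoX is all it needs.

Grow enough induced culture for forty reactions, with some to spare, using your normal medium and IPTG concentration. Give every pair two tubes of cells, one for the linear cassette and one for the customary no-DNA control. After incubation and recovery, have them make tenfold serial dilutions and spread these on both kinds of agar. They will need dilutions even for the selective plates, because an undiluted sample will be too crowded to count.

Students should convert each count to colony-forming units per milliliter, then divide the resistant value by the viable value. Anyone who gets no resistant colonies should write "below detection". Order plates for those dilution series and run the class as planned.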